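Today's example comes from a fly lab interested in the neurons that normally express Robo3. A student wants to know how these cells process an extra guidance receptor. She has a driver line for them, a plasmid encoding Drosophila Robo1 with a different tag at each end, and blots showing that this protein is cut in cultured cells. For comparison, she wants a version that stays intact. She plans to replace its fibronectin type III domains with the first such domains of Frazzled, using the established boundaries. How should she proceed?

A cleavage blot tells you about the particular receptor on that blot, so a design validated for one protein remains untested for its relatives. This matters when someone carries the Frazzled swap over to Robo3. In cultured cells, that chimera is still cut, and it loses detectable binding to RPTP69d, a partner that raises Robo3 surface levels. With Robo3, you would have to map the cut and screen new mutants for both resistance and partner binding.

Now look at what her plasmid encodes. It is Robo1, the receptor for which the swap works. Robo3 enters the story only as a description of the neurons. She can use the established design without a mapping project.

First, she builds the chimera with the established junctions, keeps both tags, and sequences the plasmid. The unmodified receptor in the same vector will be her reference.

Second, she expresses the two constructs at similar levels and collects both lysate and medium. She blots the lysate for the cytoplasmic tag and the medium for the extracellular tag.

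Third, she calculates the cleaved fraction from unsaturated lysate bands, dividing the fragment signal by the sum of the fragment and full-length signals. She should see a clear drop with the chimera, along with less ectodomain in the medium.

Fourth, she stains cells without detergent to confirm that her tagged protein reaches the surface, as she would for any newly built receptor construct.

Finally, she inserts both transgenes at the same genomic landing site, crosses them to her driver, and repeats the cleavage measurement in neural tissue. That gives her the comparison she wanted, using the design she first proposed.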